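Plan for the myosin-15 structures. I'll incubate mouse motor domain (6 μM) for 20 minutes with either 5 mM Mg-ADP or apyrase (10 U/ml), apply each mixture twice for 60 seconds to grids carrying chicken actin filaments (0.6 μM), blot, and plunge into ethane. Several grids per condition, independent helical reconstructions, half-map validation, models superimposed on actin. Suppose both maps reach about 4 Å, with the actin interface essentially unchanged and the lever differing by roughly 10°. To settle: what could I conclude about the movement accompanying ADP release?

The lever lies far from the filament axis and is usually the most mobile part of the motor, so its local resolution will probably be worse than the overall 4 Å. That would matter for placing side chains, but measuring its angle only requires locating the converter and lever helix as a rigid body. Over roughly 30–40 Å of lever, 10° moves the end by about 5–7 Å, which should be evident even at 6–8 Å local resolution. Superimposing on actin gives a common reference, and 5 mM Mg-ADP versus apyrase should cleanly populate the ADP-bound and rigor states.

I could therefore conclude that ADP release from actin-bound myosin-15 is accompanied by a modest lever swing of about 10°, while the motor keeps essentially the same grip on actin. The change at the nucleotide pocket is relayed to the converter and lever without appreciable remodelling of the interface. I'll report the approximate angle and its direction relative to the filament, as the difference between the two unloaded end states.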